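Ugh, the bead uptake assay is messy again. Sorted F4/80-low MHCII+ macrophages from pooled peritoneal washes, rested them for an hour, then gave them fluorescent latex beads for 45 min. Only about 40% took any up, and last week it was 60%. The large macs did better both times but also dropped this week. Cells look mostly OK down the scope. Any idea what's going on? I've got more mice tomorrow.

Since both populations dropped, I'd bet on a shared assay variable, most likely bead dose. Small macs trailing large ones is plausible, and two runs can differ this much. I'd check these in order.

- Beads settle and clump, and sort counts overestimate recovery. Recount live cells, vortex and briefly sonicate the beads, and fix the ratio (try 10 per cell) and volume. Spin them onto the cells at 300 g for 2 minutes.
- Sort stress may not show down the scope. Use a 100 micron nozzle, collect into medium with serum, wash out any EDTA, and rest for two hours.
- Temperature and serum both change uptake. Prewarm the medium to 37°C and stick to one serum lot.

Tomorrow, save some unsorted wash and run it alongside, identifying the subsets afterwards. Good uptake there but poor uptake after sorting points to the sort. If both are poor, suspect beads or medium, and spare large macs at 10 and 30 beads per cell will test dose. Include a viability dye and a control on ice to measure surface binding.

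Also check CD11c and CD115 if you have them, because your gate includes poorly phagocytic DCs, which could widen the gap between subsets. In untreated mice even the CD115+ CD11c+ cells are a mixture, so sorting CD115+ CD11c-negative cells gives cleaner macrophages, though you lose some real ones. If sorting is the problem, run the assay on unsorted cells and gate afterwards.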